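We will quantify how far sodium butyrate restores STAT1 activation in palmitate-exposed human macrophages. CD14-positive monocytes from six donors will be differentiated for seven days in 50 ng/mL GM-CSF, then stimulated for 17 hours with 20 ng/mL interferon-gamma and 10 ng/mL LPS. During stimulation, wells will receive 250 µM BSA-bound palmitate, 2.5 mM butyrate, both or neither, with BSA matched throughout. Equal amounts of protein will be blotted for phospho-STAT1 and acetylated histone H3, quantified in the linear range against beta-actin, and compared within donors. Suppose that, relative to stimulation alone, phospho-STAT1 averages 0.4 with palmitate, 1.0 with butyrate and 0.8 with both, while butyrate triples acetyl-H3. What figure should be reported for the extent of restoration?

The calculation depends on whether butyrate changes the comparison in some way besides relieving palmitate's effect. Toxicity is one candidate, since millimolar butyrate can kill proliferating cells. Differentiated macrophages generally tolerate this concentration for 17 hours, however, and equal protein loading with actin normalisation largely cancels simple cell loss. Selective survival would not cancel, but doubling the signal from 0.4 to 0.8 would require losing at least half the cells, almost exclusively poor responders, specifically in the combined treatment. That is unlikely, and butyrate alone leaving the signal at 1.0 gives no hint of such selection. Tripled acetyl-H3 supports deacetylase inhibition, although it does not prove that this causes the rescue.

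Actin also does not cancel changes in total STAT1, which interferon-gamma induces over this period. The result therefore describes phospho-STAT1 abundance, a reasonable measure of activation, without specifying the fraction phosphorylated.

Palmitate creates a deficit of 0.6, both treatments together recover 0.4, and butyrate alone requires no baseline correction. The figure to report is (0.8 − 0.4)/(1.0 − 0.4), or about 67% restoration of the palmitate-induced loss, bringing phospho-STAT1 to 80% of the stimulated control, with an interval derived from the six donors' paired values.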